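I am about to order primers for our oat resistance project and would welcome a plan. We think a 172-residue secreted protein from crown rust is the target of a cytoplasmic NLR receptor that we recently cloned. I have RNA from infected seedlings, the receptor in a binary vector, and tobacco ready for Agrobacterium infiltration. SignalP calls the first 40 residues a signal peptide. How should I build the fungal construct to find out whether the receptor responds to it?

The customary design is a single construct starting at residue 41, but it could make a true match look negative. A 40-residue prediction may reach into sequence the protein needs to stay stable or be detected. Keeping only a few more residues, or even the entire signal peptide, can turn no response into a strong one. Other effectors go unrecognised until the signal peptide is removed, so you should test several starts at once.

1. Reverse-transcribe your RNA and clone the complete open reading frame, from its own start codon to its stop. All the shorter inserts can be amplified from this clone.

2. Submit the translation to a second cleavage predictor. Disagreement is a warning, as is a length above roughly 30 residues, which already applies to yours.

3. Make proteins beginning at residues 1, 21, 26, 31, 36 and 41, and add one for any alternative predicted site. This is the step that best protects you from missing the match. On a tight budget, begin with those starting at 1 and 26.

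4. For a deletion of k residues, design the forward primer with a start codon followed by the sequence from nucleotide 3k + 1. Your positions are 61, 76, 91, 106 and 121. One reverse primer covering the native stop serves them all.

5. Put every insert in an identical backbone. Infiltrate each with the NLR and without it, next to a pair you know causes necrosis, and repeat the experiment.

6. Count consistent NLR-dependent necrosis from any insert as evidence of recognition. A stronger response from the complete protein than from the shortest suggests excessive trimming. Follow up negatives in resistant and susceptible oats if you have a suitable assay.

These start positions are practical guesses drawn from few examples, and the frequency of either failure is unknown. Locating the natural cleavage site would require a separate measurement.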